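How much of a tissue can fail before anyone notices? When a receptor gene is deleted in part of a mouse's brain, the animal may perform normally although many neurons there have lost the receptor's electrical currents. Possibly the rest suffice for the task. Success shows only that enough machinery remains, and enough may be very little.

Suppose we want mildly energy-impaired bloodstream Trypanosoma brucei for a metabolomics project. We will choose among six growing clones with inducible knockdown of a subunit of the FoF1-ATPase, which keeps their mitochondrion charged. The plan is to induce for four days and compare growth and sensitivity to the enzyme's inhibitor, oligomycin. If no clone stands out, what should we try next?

Here too, damage is judged by overall performance, which holds steady until a reserve is spent. Growth corresponds to the mouse's task, and surviving enzyme to its working neurons. These cells can grow normally after losing over 90% of a subunit, so we could discard exactly the clones we want.

Oligomycin ought to help, but even strong knockdowns become only about twice as sensitive. Try carboxyatractyloside, which blocks the carrier delivering the enzyme's ATP. Sensitivity can rise tenfold or more, although the evidence is limited and the reason unproven. Possibly cells short of enzyme cannot tolerate short supplies too.

Pilot it on a known knockdown, then give induced and uninduced cells ten threefold-spaced doses reaching the millimolar range. Read viability with resazurin, and pick clones whose half-inhibitory dose falls further than parental cells' variation allows. Confirm by native-gel immunoblot that they have lost assembled enzyme.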